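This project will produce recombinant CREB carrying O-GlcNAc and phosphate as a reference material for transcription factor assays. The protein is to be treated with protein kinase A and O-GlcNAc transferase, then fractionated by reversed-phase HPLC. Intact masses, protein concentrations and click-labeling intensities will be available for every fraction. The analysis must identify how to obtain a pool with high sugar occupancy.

We will first test whether fractionation enriches at all. Glycosylated tau enriches on C8 when unphosphorylated but, on limited evidence, shows no enrichment by MALDI-TOF once phosphorylated. CREB may differ.

We will glycosylate kinase-treated and untreated CREB identically and compare click signal per protein across their fractions. If both enrich, yield and site pattern will set the order. If neither does, we will try another separation. If only untreated CREB enriches, we will glycosylate, enrich, recycle poor fractions and then phosphorylate, verifying the required sites against an unglycosylated control.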